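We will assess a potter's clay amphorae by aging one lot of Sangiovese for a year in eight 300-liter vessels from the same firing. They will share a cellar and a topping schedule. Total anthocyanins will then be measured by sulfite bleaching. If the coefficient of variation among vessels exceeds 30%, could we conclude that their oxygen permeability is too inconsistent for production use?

Review: This judges the vessels by the relative spread of a derived number. When that number is the small balance of two opposing terms, it can fluctuate dramatically although neither term moves much.

The assay sets sulfite-resistant color against total pigment color, and the balance shrinks as the wine polymerizes. It may therefore overstate how different the wines are, leading us to reject serviceable amphorae. Nor would the spread identify oxygen as its source.

In nominally identical new oak barrels, this method can give 30–50% after a year while color intensity and total phenols vary about a tenth as much. The arithmetic is probably responsible, though uneven oxygen entry may contribute. I suspect the same in clay, but that needs checking.

Add color intensity, and pilot HPLC or the pH-differential assay on the same eight samples. Both can give 3–10% in other barrel-aged wines, on slender evidence and for no established reason. If the spread is peculiar to sulfite bleaching, the second assay should show much closer agreement. If both scatter widely, treat the anthocyanin differences as real, and measure oxygen entry directly before blaming permeability.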